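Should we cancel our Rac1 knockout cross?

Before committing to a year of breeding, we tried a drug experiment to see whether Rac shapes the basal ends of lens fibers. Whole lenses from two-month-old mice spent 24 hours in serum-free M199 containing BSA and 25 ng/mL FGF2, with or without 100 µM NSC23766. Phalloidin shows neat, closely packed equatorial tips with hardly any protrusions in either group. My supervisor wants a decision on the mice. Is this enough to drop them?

Not yet, because your medium may have removed the structures that the drug would act on. FGF suppresses Rac-dependent protrusions, and 25 ng/mL is well above the roughly 1 ng/mL that maintains a whole lens for a day. It only sounds modest beside explant differentiation recipes.

Stain some lenses straight from the animal and line them up with your vehicle images at the fulcrum, where the youngest fibers are anchored apically. Those fibers should have smooth hexagonal bases, but their slightly older neighbors should extend lamellipodia posteriorly. If your controls have lost that second zone and look compressed, suspect excess FGF2.

Repeat with 1 ng/mL in both groups. That figure is only lightly validated, so if controls still differ from fresh tissue, pick the best of 0, 0.5, 1 and 5 ng/mL. Spikes and stress fibers among the hexagons suggest you have gone too low.

Leave NSC23766 at 100 µM, since doubling it makes fibers abnormal. Decide about breeding once your controls have lamellipodia for the inhibitor to remove.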